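Measure cool-adapted fat cells at the customary 37 °C, and you might decide that they have gained no respiratory capacity, since their maximum can match that of controls. Measure both groups at 31 °C, however, and the adapted cells pull ahead. Nobody knows what caps them in the warmth.

Plant breeders can be similarly misled. Anthers from some eggplant lines make only shapeless callus on the standard medium, yet produce embryos on a dilute, low-sugar one with a different hormone. The responsible ingredient is unidentified. In both cases, identical treatment conceals an ability because the candidates have different needs.

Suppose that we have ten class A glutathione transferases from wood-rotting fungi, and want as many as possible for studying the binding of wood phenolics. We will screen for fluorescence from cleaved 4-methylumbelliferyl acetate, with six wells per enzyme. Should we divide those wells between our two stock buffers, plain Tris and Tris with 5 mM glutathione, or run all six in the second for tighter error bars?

The isoforms correspond to the cells and plant lines, and the buffer to the temperature or medium. Six identical wells could give a very precise zero for a useful enzyme, and shorten our list for no good reason.

Divide the wells. These enzymes can cleave the ester slowly without glutathione, and adding it makes some faster and others undetectable, probably because the ester occupies a site overlapping glutathione's. Run triplicates in each buffer at pH 8.0, with 2 µM enzyme and 200 µM ester, for an hour. Each buffer needs its own enzyme-free blank, since glutathione also cleaves the ester. Accept any enzyme that clearly exceeds either blank. Unlike the breeder, who keeps whichever medium works best, we then take the accepted enzymes into plain Tris, where inhibition of the slow reaction reports phenolic binding.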